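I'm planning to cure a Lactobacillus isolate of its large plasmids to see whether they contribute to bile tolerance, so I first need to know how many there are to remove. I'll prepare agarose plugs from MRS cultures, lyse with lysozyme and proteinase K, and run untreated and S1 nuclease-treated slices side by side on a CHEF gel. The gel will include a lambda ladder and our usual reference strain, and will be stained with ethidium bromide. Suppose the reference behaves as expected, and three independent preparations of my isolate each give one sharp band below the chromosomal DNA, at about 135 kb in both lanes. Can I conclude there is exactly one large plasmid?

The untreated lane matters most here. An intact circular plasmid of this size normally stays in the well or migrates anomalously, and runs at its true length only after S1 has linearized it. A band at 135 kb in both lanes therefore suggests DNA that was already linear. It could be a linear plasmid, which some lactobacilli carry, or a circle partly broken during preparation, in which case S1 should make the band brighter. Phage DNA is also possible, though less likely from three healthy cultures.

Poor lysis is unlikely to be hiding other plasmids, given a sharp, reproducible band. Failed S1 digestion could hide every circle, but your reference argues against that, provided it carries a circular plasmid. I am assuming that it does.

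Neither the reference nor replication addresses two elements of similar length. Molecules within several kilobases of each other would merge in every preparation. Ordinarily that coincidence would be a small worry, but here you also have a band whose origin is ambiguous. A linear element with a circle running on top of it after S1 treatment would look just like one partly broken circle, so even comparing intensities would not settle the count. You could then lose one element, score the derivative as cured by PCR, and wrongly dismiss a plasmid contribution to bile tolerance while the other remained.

What observation would separate one element from two? Further preparations would reproduce the same overlap, and the gel says nothing about how likely a match in size is. The difference lies in sequence. If a second, circular plasmid is hiding, the untreated well holds a replicon different from the one that migrates, and S1 brings both to 135 kb. If there is only one, all the plasmid DNA in the well and in both bands is the same. Ethidium cannot tell these apart.

You should therefore report at least one large plasmid of about 135 kb, possibly linear, with a risk that a co-migrating plasmid has been missed. Since you need to know what to remove, sequence total DNA with long reads and account for every contig that does not join the chromosome. Then validate the count with a probe unique to each candidate replicon, on a blot of both lanes that includes the wells. A retained circle should mark the well without S1 and the band after it. Those unique sequences will also let you follow the loss of each plasmid during curing.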